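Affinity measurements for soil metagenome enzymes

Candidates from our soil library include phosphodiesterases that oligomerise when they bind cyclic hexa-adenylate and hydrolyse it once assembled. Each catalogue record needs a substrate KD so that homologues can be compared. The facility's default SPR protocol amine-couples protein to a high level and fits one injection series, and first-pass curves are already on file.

Treat those fits as apparent values. Close packing permits assembly and hydrolysis, and escaping products inflate the off-rate, so an efficient enzyme can masquerade as a poor binder.

1. Obtain a hydrolysis-resistant analogue and verify its stability with each enzyme by HPLC, because the control must be free of turnover.
2. Immobilise each candidate at six levels, halving from 1 µM to roughly 30 nM. This is the essential step, since isolated subunits struggle to assemble.
3. Estimate Rmax as immobilised RU × ligand mass/protein mass, because sparse surfaces may fall below detection.
4. Fit both compounds at every level. Hydrolysis is implicated when only the substrate's KD decreases with decreasing loading.
5. Catalogue the substrate's low-loading plateau after checking analogue agreement, since both should reflect binding alone. Without a plateau, enter an upper bound.
6. Confirm using one biotin tether on the assembly face opposite the pocket, which should hinder oligomerisation independently.

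The bias can exceed an order of magnitude, but its generality is poorly established. Determine it separately for each homologue.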